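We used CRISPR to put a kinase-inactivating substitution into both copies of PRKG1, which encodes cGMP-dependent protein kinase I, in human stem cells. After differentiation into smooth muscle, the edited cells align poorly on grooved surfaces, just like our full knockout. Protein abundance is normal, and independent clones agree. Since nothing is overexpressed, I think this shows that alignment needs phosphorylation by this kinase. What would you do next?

I would make an allele that disables the kinase by another mechanism. Editing the native locus controls expression, but your substitution can still distort the protein or disturb its binding to partners. Independent clones would all share that defect.

1. Use a structure to select single cGMP-contact residues in the regulatory region, away from domain interfaces. Screen substitutions for loss of activation, discarding any that switch the kinase on.
2. Knock the best one into both copies. Separately, remove the catalytic domain while preserving the entire amino-terminal interaction and regulatory region.
3. Confirm comparable protein levels, and measure substrate phosphorylation with and without a cell-permeable cGMP analog.
4. Tabulate activity against alignment for all alleles, including wild type and knockout.

Normal alignment with any verified inactive allele argues that phosphorylation is dispensable, and outweighs your present mutant's failure. A cGMP-binding mutant may retain basal activity, so normal alignment with the truncation would be more convincing. If all inactive alleles align poorly, your interpretation gains support, although it is still short of proof.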